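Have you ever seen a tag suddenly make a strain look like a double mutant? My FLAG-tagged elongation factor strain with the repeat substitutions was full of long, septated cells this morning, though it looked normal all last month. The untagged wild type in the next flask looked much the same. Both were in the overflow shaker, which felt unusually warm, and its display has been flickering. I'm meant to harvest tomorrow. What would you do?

My bet is the shaker. A tag can impair an elongation factor, especially alongside other mutations, but it can't explain the same change in your untagged wild type. Assuming this is fission yeast, overheating can readily give long, septated cells. I wouldn't harvest these cultures, even if they recover, because heat stress alters transcription and phosphorylation.

Today, restart both strains from healthy plates or precultures that never went into that shaker, using a reliable incubator at your usual temperature, normally 30 to 32°C. Wild type doubles in roughly 2 to 2.5 hours in YES and 3 to 4 in minimal medium. Set up three dilutions about threefold apart, so that one reaches an OD600 of around 0.5 at a convenient time. Cells from a plate need a few extra hours, and the mutant may be slower. If you only have frozen stocks, streak them now and postpone by three or four days.

Meanwhile, leave a thermometer in a flask of water in the overflow shaker for an hour, and check that it keeps shaking. A reading above about 36°C would make the case, though a normal one won't exclude an overnight spike. Put a warning on it and tell whoever else has cultures inside.

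The next suspect is something else the flasks shared, most likely the medium, so use a different batch for the restart. To settle it, also grow a small wild-type culture in the old medium in the good incubator. If only that one looks wrong, discard the batch.

Tomorrow, go ahead if the doubling times are normal and wild-type cells are dividing at about 14 microns, with roughly 10 to 15% septated. If both strains still look odd, check for contamination and return to the frozen stocks. Only if the tagged strain alone stays abnormal would I investigate the construct, by comparing it with the untagged repeat mutant and the tagged unmutated version.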